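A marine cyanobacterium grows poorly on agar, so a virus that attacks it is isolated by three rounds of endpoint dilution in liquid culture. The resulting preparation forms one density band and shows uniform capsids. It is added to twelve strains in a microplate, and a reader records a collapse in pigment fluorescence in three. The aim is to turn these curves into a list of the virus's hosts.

Fluorescence collapses whichever phage causes lysis. If phages A and B act independently, the observed host set is therefore H = H(A) ∪ H(B), which cannot reveal either set alone. Dilution separates them only if they travel independently, while matching density and shape defeat the other checks. How often that happens is unknown, so genomes must be counted.

Sequence nuclease-treated particles, assemble all clean reads de novo, and inspect every viral contig. If several genomes emerge, screen fresh endpoint cultures by genome-specific PCR and resequence those with one marker. Until then, H belongs to the preparation.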